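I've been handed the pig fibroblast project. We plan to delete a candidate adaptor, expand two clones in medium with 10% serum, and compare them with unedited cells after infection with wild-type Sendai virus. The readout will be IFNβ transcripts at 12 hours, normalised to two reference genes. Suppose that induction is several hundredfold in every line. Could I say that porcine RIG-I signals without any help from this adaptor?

The size of the response is tempting, but I'd be treating proof that the assay responds as proof that it responds to this component. Where signals travel by several routes, a particular stimulus may drive one output fully even with a side route missing.

For me, that stimulus would be Sendai and that output IFNβ. In mouse fibroblasts the same virus gives undiminished interferon without TRAF6, though IL-6 suffers and antagonist-deficient strains uncover a partial interferon loss. Interference by the viral C and V proteins is a reasonable guess at the cause. I can't assume that it carries over to pigs or to my adaptor, but if it does, I'd wrongly cross off our candidate.

I could say only that IFNβ transcripts were unchanged with that virus, dose and time. However strong, a response to wild-type Sendai leaves a contribution possible. To settle it, I'll set established C- or V-deficient strains alongside wild type, then add Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. I'll read NF-κB through IL-6 and IκBα, and examine IRF7 phosphorylation as well as IRF3 dimers. Mouse subtype rules may not apply, so I'll follow porcine IFNα broadly, as early and late transcripts and secreted protein. Any defect gets an add-back test under the stimulus that showed it.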